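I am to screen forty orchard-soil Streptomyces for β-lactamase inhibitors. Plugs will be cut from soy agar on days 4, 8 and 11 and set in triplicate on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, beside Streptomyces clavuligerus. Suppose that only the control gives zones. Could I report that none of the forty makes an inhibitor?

The obvious worry is missing a brief production period, but three sampling days cover that reasonably well. I am less comfortable letting one concentration, suited to a prolific producer, judge every unknown. Responses have thresholds, and anything short of its threshold looks inert. Embryonic neurons can seem to ignore stripes of a guidance protein that repel their neighbours, yet gather on stripes five times as concentrated.

My easy responder is S. clavuligerus, and the overlooked ones would be isolates making a scarce or feeble inhibitor. With so little penicillin to destroy, partly inhibited enzyme probably still protects the lawn. Triplicates would just repeat the miss, and I might discard real producers.

So I couldn't make that report. Activity missed at 6 µg/mL can be clear at 60, and a large control zone cannot expose the gap. I'll pour matched plates at 0, 6 and 60 µg/mL, checking that the top dose leaves a confluent lawn and that sterile plugs give no zone. A zone only at 60 will suggest a weak producer, and one without penicillin an antibiotic. Isolates blank throughout I'll record as "not detected", with medium, ages and doses.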